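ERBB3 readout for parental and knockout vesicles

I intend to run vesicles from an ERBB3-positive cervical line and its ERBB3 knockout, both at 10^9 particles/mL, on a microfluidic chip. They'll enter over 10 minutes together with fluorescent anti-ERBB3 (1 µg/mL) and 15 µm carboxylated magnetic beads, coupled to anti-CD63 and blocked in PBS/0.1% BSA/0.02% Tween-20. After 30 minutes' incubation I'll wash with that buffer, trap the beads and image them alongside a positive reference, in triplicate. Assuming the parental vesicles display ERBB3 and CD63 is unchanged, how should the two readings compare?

Let's count what is available. Antibody at 1 µg/mL is about 7 nM, or 4 × 10^12 molecules/mL. At comparable flows, we have roughly 4,000 antibodies per vesicle against probably a few to tens of ERBB3 copies, so label won't run out. With a typical on-rate of roughly 10^5 per molar per second, binding takes around 25 minutes, giving useful labelling within our incubation. Each bead has about 700 µm² of surface, enough for tens of thousands of vesicles. Even if capture saturates, equal CD63 means similar loading in both samples.

Could sticking obscure the difference? It would have to rival the specific signal, which is unlikely with nanomolar antibody, blocked beads and a wash. Free antibody sticking affects both samples equally, and nonspecifically bound knockout vesicles still lack ERBB3.

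Could the wash strip vesicles? Tween-20 at 0.02% is above its micelle threshold, but it is mild, and vesicles generally tolerate brief exposure at this level.

We should therefore see clearly brighter beads with parental vesicles, while the knockout reads near the background from bead autofluorescence and residual antibody. The parental-minus-knockout difference represents ERBB3 on the captured CD63-positive vesicles.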